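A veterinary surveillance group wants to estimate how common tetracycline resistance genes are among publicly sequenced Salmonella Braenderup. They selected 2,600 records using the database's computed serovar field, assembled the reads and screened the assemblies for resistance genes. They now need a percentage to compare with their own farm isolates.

The usual approach divides gene-positive genomes by genomes downloaded, but that assumes every stored serovar is reproducible. Even the same typing program, run locally, can give different names, often mostly to one related serovar.

Suppose that relative makes up a fraction f of the download and has gene prevalence q, while Braenderup has prevalence p. The observed prevalence is (1 − f)p + fq, so the bias is f(q − p). If f is around one in twenty and the genes are rare in Braenderup, the relative could supply most positives. Evidence on f is narrow, so establish membership yourself.

1. Above all, rerun SeqSero2 on every isolate. Also run bettercallsal on reads and SISTR on assemblies. Record the stored call and SISTR's antigen, core genome MLST (cgMLST) and overall calls separately.
2. Compute matches divided by isolates compared for all source pairs. Sort conflicts by alternative serovar and antigen, tallying incomplete formulas apart.
3. Withhold probable mixtures, flagged by multiple bettercallsal serovars and SISTR quality warnings. SeqSero2 can merge two strains' antigens into a third name.
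4. Add references for each alternative, ideally laboratory-confirmed.
5. Build a tree of each disputed locus with those references and undisputed isolates, using fliC or fljB for H antigens and rfb for O antigens.
6. Cluster cgMLST allele profiles, then pangenome gene content separately.
7. Exclude groups that local calls, the tree and clustering all place outside Braenderup. A dissenting cgMLST label cannot rescue them, because the nearest reference may carry different antigens. Divergence alone is insufficient, since serovars can be polyphyletic.
8. Leave groups renamed only by genome similarity unresolved.

Now calculate prevalence with and without unresolved groups, checking representatives with antisera where possible. Describe agreement between tools as concordance, because bettercallsal inherits database labels, and note that Braenderup filed under other names was never sampled.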